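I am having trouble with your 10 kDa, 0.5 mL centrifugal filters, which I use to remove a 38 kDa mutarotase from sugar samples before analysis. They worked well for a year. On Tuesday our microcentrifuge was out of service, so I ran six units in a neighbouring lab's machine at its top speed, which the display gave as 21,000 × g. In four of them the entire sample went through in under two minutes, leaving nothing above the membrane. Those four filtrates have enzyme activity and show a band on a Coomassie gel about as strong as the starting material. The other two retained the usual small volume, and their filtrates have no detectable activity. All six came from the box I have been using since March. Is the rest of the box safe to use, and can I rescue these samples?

The rest of the box is very likely fine, and the samples should be recoverable. Filters of this type are usually rated to about 14,000 to 15,000 × g, so 21,000 × g most likely ruptured the membrane or its seal in those four units.

- Run the four filtrates through new units at no more than 14,000 × g, or the limit on your instructions if lower, for 10 to 20 minutes. Check that the display is set to g rather than rpm.
- Confirm that the usual small volume is retained and the new filtrates have no activity. Keep them cold until then, or frozen for longer delays.
- Use the two inactive filtrates as they are, and discard all six used units.

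Mutarotase only interconverts anomers, so total sugar measurements should be unaffected. If you were measuring anomer ratios or mutarotation rates, repeat those samples, since they will have moved towards equilibrium. That applies to the two good filtrates too, as mutarotation also happens spontaneously.

To check the box first, spin one unit with spare enzyme solution at the correct speed and assay the filtrate. If it leaks, set the box aside and send us the lot number.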